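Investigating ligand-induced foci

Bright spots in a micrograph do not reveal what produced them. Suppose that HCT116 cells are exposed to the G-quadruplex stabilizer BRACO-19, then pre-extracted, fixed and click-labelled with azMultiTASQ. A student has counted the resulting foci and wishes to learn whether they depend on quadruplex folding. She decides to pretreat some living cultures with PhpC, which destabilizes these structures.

Intuition says that the pretreated cultures should contain fewer spots. Yet PhpC can itself increase azMultiTASQ foci in cells prepared this way, modestly in the nucleus and around four- to fivefold in the cytoplasm. The total may thus stay high even when the stabilizer contributes little. The informative quantity is how far the stabilizer lifts counts above the matching background.

Four treatments are needed: vehicle (V), stabilizer (L), PhpC (P), and PhpC followed by stabilizer (PL). For each compartment in each independent experiment, mean counts give

R = (PL/P)/(L/V).

When the stabilizer clearly works alone, R below one points to suppression, and log R is tested against zero across experiments. Two checks protect this reading. The gain PL − P must fall short of L − V, because merely adding background reduces a ratio. Foci must also be sparse enough to count individually.

The baseline increase has no established cause and little independent support. With BG4, N-TASQ or QUMA-1, PhpC can lower the signal instead, so P/V should be measured for every protocol.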